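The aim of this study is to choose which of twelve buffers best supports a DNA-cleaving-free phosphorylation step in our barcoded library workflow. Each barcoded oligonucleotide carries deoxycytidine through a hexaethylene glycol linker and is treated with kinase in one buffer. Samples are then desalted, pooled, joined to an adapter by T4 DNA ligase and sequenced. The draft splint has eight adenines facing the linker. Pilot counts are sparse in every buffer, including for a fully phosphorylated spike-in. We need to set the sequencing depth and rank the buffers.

Capture will be corrected before depth is set, since deeper sequencing cannot recover molecules that never ligated. Eight stacked adenines far exceed the linker's typical 19 Å reach and should give almost no product. Thymidines can probably loop out, but eight would still ligate poorly. We will therefore use two thymidines, whose span matches the linker, and check neighboring lengths by gel with the phosphorylated standard. Once most of that standard ligates, we will repeat the pilot, set depth from the new counts, and rank buffers by counts normalized to input and spike-in.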